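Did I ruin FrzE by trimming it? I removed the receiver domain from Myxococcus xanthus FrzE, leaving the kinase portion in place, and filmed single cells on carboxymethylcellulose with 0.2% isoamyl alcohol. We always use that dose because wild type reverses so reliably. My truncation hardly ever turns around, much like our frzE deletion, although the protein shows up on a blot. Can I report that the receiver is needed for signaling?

That dose cannot tell you. The receiver is a brake, and losing it under strong stimulation nearly stops reversals, apparently through excess signal, so the cells resemble a null. Run all three strains from zero to 0.2%, sampling closely around 0.075%. Expect your truncation to outpace wild type at low doses and then drop below it, though your crossover may differ. Next, delete the amplifier gene frzZ in the truncation and retest at 0.2%. Recovery to about the frzZ single mutant's rate supports over-signaling, since weakening an already dead pathway should restore nothing.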